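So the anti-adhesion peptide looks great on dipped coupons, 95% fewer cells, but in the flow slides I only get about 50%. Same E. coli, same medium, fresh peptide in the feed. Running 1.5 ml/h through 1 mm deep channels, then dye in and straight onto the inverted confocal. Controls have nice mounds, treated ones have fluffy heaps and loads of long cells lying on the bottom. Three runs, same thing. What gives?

You're probably counting cells that have settled without attaching. Dipping a coupon strips off loose cells, whereas 1.5 ml/h through a 1 mm deep channel gives almost no shear, and an inverted confocal looks exactly where they land. Fluffy heaps fit that well.

To check, image a field in transmitted light, flush with warm medium at about 1 ml/min for a few minutes without introducing bubbles, and image it again. That rate is only a starting point, so adjust it stepwise on a spare control until drifting cells clear without the mounds tearing, then treat every channel identically. If the heaps leave and the mounds stay, build that rinse in before staining. Report both sets of images, since flushing can also remove fragile biofilm. Imaging the ceiling is a good cross-check if your objective reaches it, since nothing settles there.

The long cells suggest that the peptide is also inhibiting division. Filaments settle readily and inflate area or biovolume relative to cell number, so your two percentages may measure different things. SYTO 9 alone stains dead cells too, so pair it with propidium iodide to see how much of what remains is membrane-damaged. Check cell length, growth and viable counts in liquid culture across a few peptide doses, then look for one that blocks adhesion without filamentation. Some of the coupon effect could be toxicity.

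If the heaps survive rinsing and are alive, suspect peptide loss to tubing or degradation. Compare feed and filtered effluent in your coupon assay, and use shorter, low-binding tubing if activity drops. If activity holds, try shallower channels or run the coupons for the same duration, as the peptide may only delay attachment.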